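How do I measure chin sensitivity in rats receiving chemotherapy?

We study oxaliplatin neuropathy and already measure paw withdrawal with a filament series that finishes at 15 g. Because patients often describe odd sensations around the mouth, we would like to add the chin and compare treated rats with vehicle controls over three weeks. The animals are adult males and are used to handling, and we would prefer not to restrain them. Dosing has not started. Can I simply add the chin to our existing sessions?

It needs its own session and stronger filaments. Rats explore objects near their mouths, so keep them occupied by hand feeding. About 12 days of practice teaches them to rear and eat a sweet biscuit continuously, leaving the chin accessible. In that state, expect average thresholds of roughly 16–32 g. With your series, many rats would score the maximum, concealing moderate sensitisation.

Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Begin at 8 g, descending after a flinch and ascending after no response or mere sniffing, until you have six responses around threshold. The threshold is 10^(X + 0.20k) grams, with X the log10 of the final force and k taken from Dixon's table.

Track each side against three predose baselines and vehicle controls. Neither side is a control under systemic dosing, and even after one-sided injury the spared side can drift upwards and mimic hypersensitivity opposite.

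These forces come from limited nerve injury work, so verify them at baseline. Oxaliplatin can also suppress appetite, which could confound thresholds, so record eating throughout.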